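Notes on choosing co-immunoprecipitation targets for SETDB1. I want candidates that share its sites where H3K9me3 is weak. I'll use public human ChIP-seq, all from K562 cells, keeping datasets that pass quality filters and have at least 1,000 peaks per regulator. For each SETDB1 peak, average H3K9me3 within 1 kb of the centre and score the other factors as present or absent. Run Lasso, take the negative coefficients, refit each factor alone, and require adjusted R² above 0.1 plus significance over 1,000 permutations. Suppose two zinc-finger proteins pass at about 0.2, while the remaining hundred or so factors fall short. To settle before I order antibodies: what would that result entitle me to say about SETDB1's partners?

Let's draw one row per SETDB1 peak, with H3K9me3 as the response and a present-or-absent column for each factor. A negative coefficient means that SETDB1 sites carrying that factor have less H3K9me3. An R² of 0.2 corresponds to a correlation of about −0.45, which is substantial for a binary predictor.

Could noisy data manufacture that? Random error in the histone signal and randomly missed peaks generally weaken associations. To create one this large, errors would have to track H3K9me3 across many sites. With a shared cell line, quality filters and signal averaged over 2 kb, that is an unlikely explanation for our hits. Noise could more easily hide a real partner, as could binding at only a few SETDB1 sites, so we shouldn't treat the failures as exclusions.

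The systematic alternative is open chromatin, where many ChIP experiments give peaks and H3K9me3 is low. Permutation wouldn't remove that association. But if it were driving the result, we would expect a crowd of promoter and enhancer factors to pass together. Getting just two from about a hundred argues against it, particularly if they stand well clear of the rest.

So we can say that, among the factors tested in K562, these two zinc-finger proteins preferentially co-occupy SETDB1 sites with weaker H3K9me3, each accounting on its own for about 20% of the variation in that signal. We can't add those percentages, since their sites may overlap. Physical association, recruitment and inhibition of methylation remain hypotheses, but the result is a sound basis for choosing targets. We should order antibodies against both and run reciprocal co-immunoprecipitations in K562, with IgG controls and nuclease treatment to distinguish a protein complex from neighbours on the same DNA.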